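A sharp, symmetrical peak with an accurate mass looks to most analysts like a single formula. In dissolved organic matter, it may conceal ions of almost identical mass containing fluorine, chlorine or phosphorus. Software that omits those elements can never suggest them, but the pieces lost on fragmentation can point to them.

A neuroscientist may similarly take a band at the right height for secreted amyloid precursor protein. The uncut protein is only slightly heavier and can sit in the same band. An antibody against the tail, which only the uncut form of the two retains, tests for it. Both workers need a longer list of candidates and a different kind of evidence.

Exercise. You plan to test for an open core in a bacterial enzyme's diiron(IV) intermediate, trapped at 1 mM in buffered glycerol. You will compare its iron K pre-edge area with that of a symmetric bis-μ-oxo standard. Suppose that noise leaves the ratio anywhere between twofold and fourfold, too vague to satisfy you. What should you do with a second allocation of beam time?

Solution. Ask first whether even a perfect value would belong to just one structure. Where candidates coincide on the measured axis, greater precision merely adds confidence to the favourite.

Area corresponds here to peak mass or band height, and the unlisted candidate is an asymmetric closed core. Averaging until the ratio settled at four could persuade you of a nonexistent terminal oxo. Nor is there necessarily a contaminant to remove, since either structure could generate the whole signal.

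Even a fourfold excess does not favour opening, because uneven bridges can produce that much in calculations. Build symmetric closed, distorted closed and open models inside the protein, varying terminal protonation and hydrogen bonding. Spend the beam time on EXAFS, expecting about 2.8–3.0 Å between irons if closed and at least 3.2 Å if open. Prepare a matching Mössbauer sample, in which the distorted closed core should show widely separated isomer shifts. Accept the model that fits distance, shifts and pre-edge together.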